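At the human transthyretin (TTR) gene in the bacterial artificial chromosome (BAC) RP11-571I2, an rpsL-kanamycin cassette design pointing against the gene yields stable E. coli clones where a same-direction design fails. This cassette temporarily replaces the coding region before being exchanged for a reporter. Because it has its own promoter and is later removed, its direction seems irrelevant, but simply following the gene can leave you without a usable intermediate.

Orientation itself is the likely explanation, although the mechanism is unknown. Alternatively, flipping the cassette brings new primers and a new PCR product, which could cure a reagent problem.

For this TTR replacement, the opposite orientation is a workable recipe. Whether direction matters for other loci, BACs or cassettes isn't established, so check there by building both, at the cost of another primer pair and screen.

1. Take the 50 sense-strand bases before the start codon as U and the 50 after the stop codon as D. Read the cassette from its promoter to its kanamycin end. In a conventional design for the opposite orientation, the forward primer, written 5′ to 3′, is U followed by the reverse complement of the cassette's last 24 bases. The reverse primer is the reverse complement of D followed by the cassette's first 24 bases. Swap the cassette-binding segments for the same-direction design.

2. Prepare both cassettes with fresh reagents and electroporate them separately into one batch of cells induced for recombination. Select with kanamycin and chloramphenicol. Screen equal numbers of colonies by PCR across both junctions, pairing primers to suit each orientation.

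3. Retransform positive BACs into a streptomycin-resistant host such as DH10, selecting with kanamycin and chloramphenicol, to separate them from unmodified copies. After regrowth, check the restriction digest by pulsed-field electrophoresis and confirm that the cassette makes the cells streptomycin-sensitive.

4. If both orientations pass, use either. If only one passes, use it, but repeat the other with new primers before blaming orientation. If neither passes, test a known working target and check induction, primer design and BAC integrity.

5. Restore the recombination functions and exchange the cassette for the reporter under streptomycin and chloramphenicol selection. Retransform, repeat the digest, and sequence the insert and junctions.

Following the gene's direction remains right for a final reporter driven by that gene's promoter, however the cassette pointed. Likewise, keep any same-direction intermediate that passes the regrowth checks. If yours keeps failing despite working controls, try the flipped design first.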